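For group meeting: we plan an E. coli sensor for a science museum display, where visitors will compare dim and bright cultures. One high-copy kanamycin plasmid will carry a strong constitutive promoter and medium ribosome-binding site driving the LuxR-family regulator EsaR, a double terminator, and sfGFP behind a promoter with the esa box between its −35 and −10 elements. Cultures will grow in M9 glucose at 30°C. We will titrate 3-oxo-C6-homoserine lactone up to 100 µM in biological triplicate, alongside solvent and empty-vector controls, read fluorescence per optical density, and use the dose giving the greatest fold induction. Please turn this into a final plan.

EsaR binds DNA without its ligand and lets go when the ligand arrives, so an esa box between the −35 and −10 elements should give us dim cultures that brighten with dose. That is the direction we want. Strong expression from a high-copy plasmid could leave so much repressor that induction needs a lot of signal, but we are supplying the cognate molecule at up to 100 µM. We think that range is probably sufficient, and a display has no need for nanomolar sensitivity.

Could a dosed culture look brighter for some other reason? It receives solvent too, but our solvent control covers that. The empty-vector cells make neither EsaR nor sfGFP and may grow faster, which would matter if they were our dim reference. They only supply the background, however, and the comparison that counts is the same sensor strain with and without ligand. Read-through from the esaR cassette would affect both cultures, and the double terminator should keep it small. The lactone can open in alkaline medium, but buffered M9 glucose tends to drift slightly acidic, so we expect little loss during growth.

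We might also worry that fold induction favors a culture too faint to see. With one construct, though, every dose shares the same uninduced denominator, so the greatest fold induction is also the greatest fluorescence per unit of density. Induced cells could grow more slowly, but our density readings will already show that, and derepressed sfGFP on a high-copy plasmid is likely to be easily visible under ordinary blue-light viewing.

We will go ahead as designed, building the single plasmid, growing in M9 glucose with kanamycin at 30°C, and running the triplicate titration with both controls. The dose giving the greatest fold induction becomes our bright culture, and the same strain with solvent becomes the dim one.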